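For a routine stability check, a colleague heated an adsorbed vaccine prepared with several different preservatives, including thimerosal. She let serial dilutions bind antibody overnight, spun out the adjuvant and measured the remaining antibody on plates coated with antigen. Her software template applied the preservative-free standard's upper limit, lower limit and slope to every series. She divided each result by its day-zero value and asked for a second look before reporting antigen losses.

The main correction is to give every formulation an unstressed reference of identical composition, down to the preservative. Centrifugation leaves thimerosal in the liquid applied to the plate, where it can cut the highest signal and alter the curve's steepness. The template may interpret that weaker color as extra antigen. Day-zero normalization is no guarantee of a cure when shapes differ. How large the error is remains uncertain, but she can check by analyzing the same samples both ways.

She should run each formulation's 4 °C material beside its heated samples with the same dilution steps. After fitting that reference freely with a four-parameter logistic, she should hold its plateaus and slope constant within that formulation and confirm that the samples fit. With EC50 denoting the midpoint concentration, percent loss is 100 × (1 − reference EC50/sample EC50).

Thimerosal can also truly reduce heat stability, and this comparison will still reveal that. It will conceal damage done immediately on adding preservative, so she should retain a preservative-free arm with its own reference and test antigen-free placebo dilutions for interference.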